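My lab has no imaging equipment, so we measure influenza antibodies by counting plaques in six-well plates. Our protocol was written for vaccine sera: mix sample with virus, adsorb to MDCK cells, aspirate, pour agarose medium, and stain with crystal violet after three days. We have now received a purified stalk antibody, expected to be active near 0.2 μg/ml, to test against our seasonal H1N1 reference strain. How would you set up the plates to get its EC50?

Mix the antibody into the agarose overlay at the full test concentration, and leave it there for all three days. A visible plaque, like a multicellular focus, forms only if infection spreads from the first cell. Stalk antibodies can interfere with that spread, perhaps because the stalk is easier to reach on infected cells than on virions. Your serum protocol discards the antibody before it can act this way, which could make it look severalfold to more than tenfold weaker.

1. Plan eight threefold dilutions, from 10 to about 0.005 μg/ml final, plus wells without antibody. Budget enough material for the overlay volume.
2. Premix virus and antibody as usual, using a dose that gives well-separated plaques, and adsorb to confluent cells for an hour at 37°C.
3. Make a separate overlay for each concentration. If you combine medium and agarose in equal volumes, put antibody in the medium at twice the target. Cool the agarose to your normal pouring temperature before mixing.
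4. Aspirate each inoculum, pour its matching overlay, and incubate and stain as you normally do.
5. Count plaques above a minimum diameter chosen beforehand. Restricted spread can leave pinpoints, and whether you count them will affect the answer.
6. Work out 100 × (1 − treated plaques / untreated plaques), and fit it against log concentration to find the 50% point.

The direct evidence comes from focus assays with just one antibody, so verify the effect in your plaques. Set up triplicates of the full procedure, a version with antibody only in the agarose, and your old protocol extended to about 20 μg/ml. Divide each EC50 by that of the full procedure. A large ratio for the old protocol shows that the antibody is needed during plaque growth. An agarose-only ratio within replicate error of one means you can skip premixing in future. Report the dosing schedule and plaque size cutoff with your result.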